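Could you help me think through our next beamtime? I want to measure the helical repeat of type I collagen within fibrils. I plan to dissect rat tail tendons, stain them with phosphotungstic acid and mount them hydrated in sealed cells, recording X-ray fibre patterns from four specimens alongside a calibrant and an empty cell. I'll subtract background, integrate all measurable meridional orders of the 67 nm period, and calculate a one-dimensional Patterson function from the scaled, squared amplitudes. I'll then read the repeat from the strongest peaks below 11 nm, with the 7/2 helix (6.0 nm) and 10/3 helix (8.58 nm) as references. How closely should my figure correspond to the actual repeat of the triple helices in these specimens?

Let's follow the tendon through and ask what each step does to the quantity we measure. Dissection can stretch it and a leaking cell can dry it, shifting the 67 nm period by a few percent. The stain solution may also be acidic enough to disturb packing. We can check the period against our calibrant, and changes that small wouldn't turn 6.0 nm into 8.58 nm.

Next, we ask what phosphotungstic acid does besides strengthening the signal. It is a very electron-dense anion that binds at clusters of positively charged residues, chiefly lysine and arginine. It therefore rewrites the meridional intensities, much as it creates the bands seen in electron micrographs. Our Patterson peaks will largely be distances between stain bands, set by the sequence and the molecular stagger. With about a dozen bands in 67 nm, we expect separations averaging roughly 5 to 6 nm, right in our search window. We could get a convincing match to either reference by coincidence, and all four tendons would agree.

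Would leaving out the stain rescue us? The meridian reports only density projected onto the fibril axis, and that projection discards the rotation from one residue to the next. The two models have almost the same rise per residue, about 0.286 nm, and differ in twist. Even unstained, we would mainly see the gap and overlap regions and the distribution of side chains.

So we shouldn't expect our figure to correspond to the helical repeat, however precise it looks. It will most likely be a spacing between stain-binding sites. For the repeat, let's record wide-angle patterns from unstained, hydrated tendons, gently tensioned to remove crimp, and fit the off-meridional layer lines against both models. We should expect an average symmetry, since the twist can vary along the molecule.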